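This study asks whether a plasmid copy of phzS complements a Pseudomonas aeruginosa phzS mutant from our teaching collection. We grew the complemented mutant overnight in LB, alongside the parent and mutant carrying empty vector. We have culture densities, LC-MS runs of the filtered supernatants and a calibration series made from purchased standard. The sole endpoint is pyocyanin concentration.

We will compare the strains directly. A phzS mutant can mislead when used to supply the intermediate 5-methylphenazine-1-carboxylic acid, whose accumulation varies between laboratories and should be checked by LC-MS. Our endpoint is the final product, so no alternative producer is needed.

We will integrate m/z 211.0866 within 10 ppm, confirm retention time against the standard, convert areas to concentrations and divide by culture density. We will report each strain relative to the parent, with confidence intervals. Recovery of pyocyanin above the empty-vector mutant will indicate complementation.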